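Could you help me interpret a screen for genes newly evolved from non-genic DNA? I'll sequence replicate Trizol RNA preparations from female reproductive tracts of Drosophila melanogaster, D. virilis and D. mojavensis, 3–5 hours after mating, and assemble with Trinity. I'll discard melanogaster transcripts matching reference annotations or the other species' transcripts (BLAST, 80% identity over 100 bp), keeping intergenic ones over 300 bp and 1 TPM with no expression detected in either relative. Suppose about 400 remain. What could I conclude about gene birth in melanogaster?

Two handling steps could add misleading candidates. Trizol carries over some genomic DNA, which can resemble weak intergenic transcription, although DNase treatment and poly(A) selection should make this minor. Mating also introduces male RNA, so a few transcripts may not be made by the female. That affects their tissue assignment but says nothing about their age.

The larger problem is what your comparison can recognise. D. virilis and D. mojavensis separated from melanogaster roughly 40–60 million years ago, and both lie on the same side of that split. A gene born anywhere along the long branch to melanogaster would pass, as would one lost or silenced once in their common ancestor. At this distance, neutral sequence is largely unalignable, so many old noncoding RNAs and rapidly evolving reproductive genes will miss an 80% nucleotide match even when both relatives express them. Removing annotated genes helps, but leaves old, unannotated transcripts. These routes could easily account for most of your list. Absence from one tissue at one time also cannot show that the ancestral DNA was non-genic.

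You would have about 400 unannotated intergenic transcripts without a detected counterpart in two distant species' samples. That would establish neither de novo origin nor a count of melanogaster gene births, and most probably predate the species. Collapse them into loci, add matched RNA from D. simulans, D. sechellia and D. yakuba, and examine the syntenic genomic regions. The convincing candidates will be those whose corresponding DNA is present but untranscribed in those close relatives, including in other tissues.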